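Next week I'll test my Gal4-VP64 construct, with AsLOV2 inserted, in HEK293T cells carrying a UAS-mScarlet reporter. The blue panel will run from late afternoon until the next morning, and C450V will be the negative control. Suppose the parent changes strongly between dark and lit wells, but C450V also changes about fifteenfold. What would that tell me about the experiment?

Most people would first turn down the panel, assuming heat or phototoxicity. But that result wouldn't establish either. In this kind of switch, C450V itself can respond to a night of blue light by around 20-fold, as can I532E/A536E, while Q513L doesn't. Not every lab sees the same behavior, so I have to check what my construct does.

I'll add Q513L and Gal4-VP64 with no insert, then run them with the parent and C450V, both dark and under the unchanged light schedule. I'll keep mScarlet unsaturated and subtract the cells' autofluorescence.

If the insert-free protein responds, light really is affecting the assay independently of AsLOV2. If it stays flat while C450V moves, C450V is an unsuitable control, and I needn't settle the mechanism to drop it.

Absolute levels matter too. C450V can lower this switch's output even in darkness, and an inactive Q513L would look reassuringly flat. I'll confirm expression if my dark state is off. My control will be whichever mutant matches the unlit parent in both conditions, and if neither does, I'll treat neither as locked.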